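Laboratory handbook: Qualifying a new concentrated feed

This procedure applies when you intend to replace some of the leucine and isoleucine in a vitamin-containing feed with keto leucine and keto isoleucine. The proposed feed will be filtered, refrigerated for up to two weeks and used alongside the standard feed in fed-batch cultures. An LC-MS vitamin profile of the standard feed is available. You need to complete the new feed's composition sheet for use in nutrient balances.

1. Measure riboflavin in the finished feed instead of copying the standard profile. Keto isoleucine can deplete it in chilled CHO medium, most likely by promoting its degradation, and keto leucine can speed its breakdown in water. In a concentrate, loss is something to anticipate and test for.
2. Keep the feed dark and storage brief in the meantime, since both precautions cost little.
3. Sample both feeds at preparation and over two weeks, with and without foil. This shows when any gap develops and whether light matters.
4. Calibrate by adding known riboflavin amounts to each sample, because different concentrates can give different LC-MS responses.
5. Calculate delivery as feed volume × measured concentration at the time of use. Vitamin that never entered the culture would otherwise appear as consumption.
6. If loss occurs only in light, trial opaque containers. If it also occurs under foil, trial late keto acid addition or extra riboflavin. Repeat the assay to judge the change.

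Enter the measured values on the sheet, and reformulate only if the feeds differ.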